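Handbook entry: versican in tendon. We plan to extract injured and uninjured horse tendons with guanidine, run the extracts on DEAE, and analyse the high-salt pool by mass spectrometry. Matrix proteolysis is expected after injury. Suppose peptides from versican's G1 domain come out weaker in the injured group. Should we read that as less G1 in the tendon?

The high-salt pool selects for glycosaminoglycans, and cleavage can part G1 from those chains. In aneurysmal human aorta, this pool under-represents G1 because the gradient separates out versikine, the cleaved G1 fragment. That evidence is limited, so treat the loss as a risk in tendon.

1. Reserve some dialysed extract before loading, because it holds both cleaved and uncleaved G1. Keep the flow-through and early peak so that fragments can be traced.
2. Deglycosylate, digest and analyse the reserved extract, since this measures total extractable G1.
3. Report G1 and the C-terminal G3 domain beside the whole-protein value, which can conceal a regional loss.
4. Immunoblot equal protein amounts of deglycosylated extract, flow-through and both peaks from two or three tendons per group, using an antibody that recognises horse G1. Small bands that are strong in the extract but depleted from the high-salt pool show that the pool misses fragments.

Conclude that injured tendon has less extractable G1 only if the unfractionated extract shows the decrease too.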